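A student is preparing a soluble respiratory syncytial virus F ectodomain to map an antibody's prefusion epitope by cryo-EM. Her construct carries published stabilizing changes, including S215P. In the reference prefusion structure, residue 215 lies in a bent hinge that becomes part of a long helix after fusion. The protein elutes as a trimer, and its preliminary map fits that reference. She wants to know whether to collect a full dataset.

A proline favors conformations in which the helix is already broken at that position.

**When does this trap the wrong state?** It does so when the prefusion helix must be straight too. In HSV-1 gB, H516P yields an open intermediate, so closed trimers call for wild type or the S392C/A527C disulfide.

**Does that apply to her protein?** No. Residue 215 occupies a hinge that is bent before fusion, so proline suits her target and penalizes the postfusion helix.

**What should she do?** She should keep S215P, add her Fab, and collect and classify the data as usual.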